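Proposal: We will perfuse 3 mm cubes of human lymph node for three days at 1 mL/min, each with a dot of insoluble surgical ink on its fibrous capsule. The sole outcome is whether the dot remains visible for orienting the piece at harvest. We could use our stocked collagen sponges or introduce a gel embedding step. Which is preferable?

Review: Ink dissolving in the medium would be the obvious concern, but this pigment is insoluble. More interesting is that liquid will sweep past cut tissue full of loosely held cells. Flow tends to remove whatever is poorly anchored, which is probably why tonsil, a similar tissue, sheds lymphocytes in sponges. Viability also falls. For a study of those cells, or of their killing by CAR T cells, I would ask for embedding in 0.5% agarose.

Your cubes may well lose lymphocytes too. For that to mislead you, however, the outcome would have to depend on the cells that leave or die. You are scoring pigment on the capsule, a sheet of connective tissue that stays in place however many lymphocytes remain beneath it. Embedding would add work without helping to answer the question. Use the sponges, perfuse as planned, and inspect the dots on day three.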